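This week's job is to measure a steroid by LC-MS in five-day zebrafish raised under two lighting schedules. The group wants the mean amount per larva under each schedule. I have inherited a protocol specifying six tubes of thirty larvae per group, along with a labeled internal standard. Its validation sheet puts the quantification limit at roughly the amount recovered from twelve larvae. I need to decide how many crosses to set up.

Do I really need thirty in a tube? That would be questionable for untargeted profiling on a sensitive Q-TOF, where one larva in 500 µL can give as many filtered features as ten. Combining animals there may add nothing while blurring normal and abnormal phenotypes, so I would score and extract them separately. Even that varies by lab, and I would check it with one, two and ten larvae.

Here, though, it takes about twelve larvae just to reach the quantification limit. A lone fish would supply a twelfth of the minimum, leaving me with no usable number. Thirty puts me at about two and a half times the limit, so the extra tissue is doing necessary work. Pools also estimate the group mean that was requested.

I'll follow the protocol as written. Two schedules with six tubes of thirty require 360 larvae, plus spares. I'll balance clutches across schedules, add internal standard before extraction, confirm that each result clears the limit and treat each tube as one replicate.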